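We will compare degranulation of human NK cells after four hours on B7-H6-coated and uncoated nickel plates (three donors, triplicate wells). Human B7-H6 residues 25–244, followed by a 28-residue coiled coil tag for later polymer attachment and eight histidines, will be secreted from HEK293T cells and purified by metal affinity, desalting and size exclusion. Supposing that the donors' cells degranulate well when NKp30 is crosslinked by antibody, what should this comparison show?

Nickel plates capture the protein through its histidines, which here sit at the C-terminal end, where the membrane would normally be. The coated well therefore presents a dense array of outward-facing B7-H6. NK cells settling on it cluster their NKp30, which signals through CD3ζ and FcRγ to release granules and bring CD107a to the surface.

Could the coiled coil tag weaken that binding? It would have to cover the binding site or disturb its fold. NKp30 binds the N-terminal, V-like domain, whereas the tag follows the C-like domain, so a whole independently folded domain separates them. The tag is only about 3 kDa, and the adjoining histidines hold it against the plate, where it should act mainly as a spacer. There is no good reason to expect interference.

The coated wells should therefore show more degranulation than the uncoated wells, which should stay near the spontaneous level. The antibody response establishes that these donors have a working NKp30 pathway, and four hours is ample time, although the natural ligand need not stimulate as strongly as an antibody.

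We will score the percentage of live NK cells positive for CD107a, average the triplicates, and compare coated with uncoated wells within each donor, giving three paired differences. Their sizes will probably vary with NKp30 expression, but a rise in all three will be read as activation by immobilised B7-H6.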